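# Testing cefiderocol against metallo-β-lactamase-producing Enterobacterales

In NDM- and VIM-producing Enterobacterales, chiefly Klebsiella pneumoniae, cefiderocol discs indicate far more resistance than commercial broth microdilution does. Retesting only zones within EUCAST's area of technical uncertainty (ATU), and reporting smaller zones as resistant, leaves much of the gap. Expect about nine in ten isolates within the ATU, and three quarters of those below it, to be susceptible by commercial microdilution. An antibiogram based on ATU-only retesting can therefore show about 30 percentage points less susceptibility.

This applies to Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, compared with the UMIC microdilution kit. Whether it extends to other discs and agars, CLSI criteria or Enterobacterales without metallo-β-lactamases is not established. Discs rarely disagree with microdilution in VIM-producing Pseudomonas, so routine disc testing remains reasonable there, with confirmation of the occasional resistant result.

The cause has not been shown. Agar iron, disc brand and minimum inhibitory concentrations (MICs) near the breakpoint may contribute. Alternatively, the kit may read low, making some resistant isolates appear susceptible.

## Procedure

1. Test by microdilution from the start, or confirm every resistant and ATU disc result before reporting it. Clearly susceptible zones agree with microdilution, though screening saves little work when few isolates give them.
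2. Use iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, with E. coli ATCC 25922 as a control. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
3. Read the MIC as the first well with a button under 1 mm or only faint haze, or follow the kit's instructions. Report susceptible at ≤2 mg/L and resistant above that, subject to current EUCAST breakpoints.
4. For antibiograms, divide the number of clearly disc-susceptible or MIC-susceptible isolates by all isolates tested, and state the method. Label rates that include unconfirmed disc resistance as provisional lower estimates.

## Checking your materials

Test 20–30 local isolates with zones below the ATU by microdilution. If nearly all are resistant, validate on more isolates before trusting such zones. If several are susceptible, keep confirming and send a few for reference MICs. Keep the kit if these support it; otherwise switch to reference microdilution. If you cannot check, confirm every resistant or ATU result.

Some small zones reflect resistance by both methods, so never assume susceptibility. Hold resistant and ATU results as pending, refer the isolate if necessary, and let the MIC decide.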